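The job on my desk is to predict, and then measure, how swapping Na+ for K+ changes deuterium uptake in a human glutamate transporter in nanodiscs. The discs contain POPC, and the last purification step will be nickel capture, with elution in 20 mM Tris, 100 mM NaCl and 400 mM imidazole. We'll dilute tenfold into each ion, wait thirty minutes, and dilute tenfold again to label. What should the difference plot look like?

Before sketching it, I notice that the protein never leaves its purification reagents behind. They just get thinner, equally in both tubes. Equal doses, though, aren't equal responses. Whenever one state reacts to a bystander compound and the other doesn't, the reaction gets booked to the variable that was deliberately changed.

My bystander is imidazole, at 40 mM during the wait and 4 mM in the label. Sodium also follows into the K+ arm, at 10 and 1 mM. Detergent-solubilized serotonin transporter exchanges more in several regions when imidazole accompanies K+, but barely changes when it accompanies Na+. With no known mechanism, I can't transfer the regions or even the direction to another protein in a bilayer. Still, I suspect that the plot could show inflated K+ increases and weakened protection, which I'd mistake for transport motions.

Since I can't count on the carryover cancelling, I'll measure its contribution. I'll run the discs through size exclusion into each buffer, check that they bind ligand, and label each preparation with and without imidazole at the carryover levels, pH matched. For every peptide and time, the bias is the K+ minus Na+ difference with imidazole, less that difference without it. I'll judge it against replicate error at consecutive times, and interpret only the imidazole-free plot as the ion response.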